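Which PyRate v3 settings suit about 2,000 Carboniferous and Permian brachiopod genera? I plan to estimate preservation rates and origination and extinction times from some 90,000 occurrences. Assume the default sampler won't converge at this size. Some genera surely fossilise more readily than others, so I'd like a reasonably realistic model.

Each occurrence exists because an animal was buried, preserved, collected and dated to an interval. PyRate treats these finds as a Poisson process along each genus's lifespan, and infers the endpoints together with the preservation rate. The -mG flag adds Gamma-distributed rate differences among genera.

At your size you need the Gibbs sampler, and you should leave that flag off. On some large brachiopod genus datasets, Gibbs chains with -mG occasionally hop to new posterior values after long quiet stretches, possibly because they mix slowly. Without it, preservation rates and endpoints are practically the same as under Metropolis-Hastings.

Make ten replicates with randomised ages and pick a preservation model using -PPmodeltest. For the time-variable Poisson model, add -pP 1.5 0. Allow 10 million iterations, drop the first million, and keep going until effective sample sizes top 200.

Before merging logs, view the full traces and compare preservation in each bin. If replicates are far apart, repeat the two extremes with only the seeds changed. A mismatch then means they haven't converged. Merge converged runs, and tell readers that you left out variation among genera.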